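Take the calcium away from negatively charged lipid vesicles in low-salt buffer, and a transporter embedded in them can stop working. I would have called that regulation. But calcium revives it even without its calcium-binding domain, and magnesium does just as well. The membranes probably just need divalent ions.

I've also been reading about beetle larvae that can't digest plant cell walls. Feeding them the missing enzyme improves survival, but so, in part, does boiled enzyme, probably because it is nourishing. Both times, an all-or-nothing comparison makes a generic effect look specific.

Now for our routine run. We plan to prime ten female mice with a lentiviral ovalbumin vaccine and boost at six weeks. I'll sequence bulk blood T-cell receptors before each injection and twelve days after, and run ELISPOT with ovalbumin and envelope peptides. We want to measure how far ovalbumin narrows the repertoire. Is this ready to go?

My baseline bleed is the calcium-free tube, or the larva given no supplement: it lacks everything in the syringe. Particle proteins and producer-cell leftovers probably recruit their own clones, and I'd be charging those to ovalbumin. The envelope wells won't protect me, since they sample one cytokine and one part of the preparation.

The beetles might lead me to expect a partial effect, but the size here is its own fact. On limited evidence, empty vector can produce about the whole tenfold diversity drop, even when ELISPOT points almost entirely to the antigen.

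So it isn't ready. I'll add empty-vector mice with the same production, dose, route and schedule, and sequence them at every bleed. After downsampling to equal depth, I'll compare per-mouse log10(after/before) diversity between groups. I'll also compare V/J usage and the share held by clones above 1%, which may reveal ovalbumin's contribution even if the drops are alike.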